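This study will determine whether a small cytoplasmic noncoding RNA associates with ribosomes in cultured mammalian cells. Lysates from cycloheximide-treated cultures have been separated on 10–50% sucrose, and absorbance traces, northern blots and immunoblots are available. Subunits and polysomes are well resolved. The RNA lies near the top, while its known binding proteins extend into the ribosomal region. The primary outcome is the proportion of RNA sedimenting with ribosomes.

The native gradients will not supply the primary outcome. Separation from known partners suggests dissociation during lysis or centrifugation, which an absorbance trace cannot reveal. Customary mild fixation may also miss much of the association.

We will fix cells for 10 minutes at room temperature with 0, 0.5, 1, 2 and 3% methanol-free formaldehyde, anticipating a working dose near 2%. After quenching with 100 mM glycine, we will wash the cells, add detergent lysis buffer and sonicate on ice five times for 10 seconds. Fixed polysomes withstand this treatment. Cross-links will be reversed after fractionation.

Retention will equal target signal at 40S and heavier divided by total gradient signal. We will adopt the dose where retention plateaus, or the highest permitting efficient lysis. Peak broadening alone will not disqualify a dose.

Known partners must follow the RNA, eIF3 must remain concentrated at 40S, and an unrelated small RNA should stay light. An unfixed pulldown will provide confirmation. Because these conditions have limited validation and may capture bystanders, we will report comigration rather than occupancy.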